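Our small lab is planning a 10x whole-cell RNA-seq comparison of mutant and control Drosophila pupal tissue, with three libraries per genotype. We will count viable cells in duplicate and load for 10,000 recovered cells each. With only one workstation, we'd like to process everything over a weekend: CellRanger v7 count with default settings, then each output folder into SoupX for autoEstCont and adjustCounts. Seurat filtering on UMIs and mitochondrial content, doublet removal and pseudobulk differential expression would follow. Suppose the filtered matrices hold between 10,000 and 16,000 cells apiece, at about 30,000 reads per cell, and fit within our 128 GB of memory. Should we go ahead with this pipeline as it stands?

Six libraries at 300 to 480 million reads each make a full but plausible weekend of sequential runs, and the matrices fit in memory. Three libraries per genotype also support pseudobulk testing, provided they come from independent collections.

The cell numbers need more thought. Loading for 10,000 recovered cells already allows for capture losses, yet every library reaches that target and some exceed it by up to 60%. Doublets cannot explain this, since two cells in one droplet yield one barcode. Small fly cells could have been systematically undercounted, although duplicate counts make a random error of that size unlikely.

Alternatively, some called cells are not cells. Cell Ranger v7 estimates cell number itself by default, which works best when intact cells contain far more RNA than other droplets, as in clean mammalian suspensions. Pupal tissue combines small, RNA-poor cells with RNA and debris from remodelling and dissociation. The two populations can therefore overlap, letting background into the filtered matrix.

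SoupX accepts those calls and uses their clusters to estimate contamination. Background droplets treated as cells can distort that estimate and hence the counts subtracted from real cells. Later Seurat filtering might remove the droplets, but cannot undo the subtraction. If the mutation changes tissue fragility, the error could also track genotype and appear as differential expression.

Overcalling is unproven, but likely enough that the pipeline should pause before SoupX. Run Cell Ranger, then inspect each barcode-rank plot alongside its clusters for calls beyond the knee that have low UMI counts and no distinct markers. Where these appear, redo the calls with --force-cells set from that evidence before continuing.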